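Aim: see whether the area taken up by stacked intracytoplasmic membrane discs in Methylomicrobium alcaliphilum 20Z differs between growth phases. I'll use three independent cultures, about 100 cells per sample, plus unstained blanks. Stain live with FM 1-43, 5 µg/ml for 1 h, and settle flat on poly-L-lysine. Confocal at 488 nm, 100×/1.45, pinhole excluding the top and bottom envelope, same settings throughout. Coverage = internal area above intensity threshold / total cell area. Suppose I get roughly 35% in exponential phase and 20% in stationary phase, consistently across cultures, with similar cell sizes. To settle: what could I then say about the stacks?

FM 1-43 was developed for animal nerve terminals, where it enters the exposed leaflet of a membrane, brightens there and crosses the bilayer poorly. It therefore relies on the target membrane being reachable from outside. Sealed internal vesicles in a bacterium would stay dark, so I need to ask whether these discs are accessible. In type I methanotrophs such as 20Z, the stacks are understood to be invaginations of the cytoplasmic membrane, which gives the dye a route from the periplasm without endocytosis. The S-layer is porous, and an hour is generous for a small amphiphile to get past the outer membrane.

Could stationary cells simply stain less well, so that a fixed threshold trims their stacks? Their envelope may change, but I would need to lose over 40% of the positive area. Stacks put many bilayers into one focal volume and should stand well above the cytoplasm, so modest dimming would mostly move their edges. A loss that large should show as generally faint cells, including the peripheral outline, and I can check that in the same images. With this long incubation, I think it is the less likely explanation.

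I also wonder about optical sectioning, since the slice is a sizeable fraction of a cell roughly a micrometre wide. Some envelope light will get in, and blur will enlarge the patches. With similarly sized cells lying flat, however, those effects should be much alike in both phases. They limit the absolute percentages but are unlikely to create a 15-point gap.

I could therefore say that stained membrane stacks occupy less of the cell's cross-section in stationary phase, about 20% against 35%, a relative decrease of roughly 40%. Because cell sizes are similar, that also means less stack area per cell section. Individual discs are unresolved, so their number, spacing and total membrane surface would need electron microscopy.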